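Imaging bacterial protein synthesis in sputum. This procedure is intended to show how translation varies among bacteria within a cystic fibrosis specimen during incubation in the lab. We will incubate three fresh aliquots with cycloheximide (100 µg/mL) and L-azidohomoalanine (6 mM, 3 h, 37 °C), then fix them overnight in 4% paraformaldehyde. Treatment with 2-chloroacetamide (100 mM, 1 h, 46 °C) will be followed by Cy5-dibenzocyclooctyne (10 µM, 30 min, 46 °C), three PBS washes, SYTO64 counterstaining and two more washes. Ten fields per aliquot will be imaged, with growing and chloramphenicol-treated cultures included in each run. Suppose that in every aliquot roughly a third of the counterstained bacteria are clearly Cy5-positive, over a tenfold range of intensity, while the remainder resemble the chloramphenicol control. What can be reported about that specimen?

My negative reference is a culture, while the sample contains mucus and host debris, so I first wonder whether sputum simply retains more dye. To explain this result, though, retention would have to brighten a third of the bacteria while leaving the others in the same matrix at the chloramphenicol baseline. General trapping would not do that. Selective sticking remains possible, but chloroacetamide blocks the thiols responsible for the main side reaction, and five washes remove free dye. A sputum aliquot without analogue would check the remainder, which I expect to be small.

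I also consider that species differ in analogue uptake and cells differ in size and local methionine supply. Those differences could contribute several-fold to brightness, so I would not equate intensity with an exact translation rate.

I would report that translational labelling in this specimen was reproducibly heterogeneous during the three-hour laboratory incubation. About a third of counterstained bacteria showed detectable protein synthesis, with signals spanning roughly tenfold. The rest were below detection, which does not establish that they were dead or dormant.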